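Neuroscientists film fluorescence through a mouse's cleared skull to learn when its cortex is active. Yet when the mouse runs, even a protein that ignores neural activity can brighten and then dim. Blood absorbs the light, and the brightening possibly comes from vessels tightening. So anything variable in the light path can write itself into your result. Now let's visit a fermentation lab.

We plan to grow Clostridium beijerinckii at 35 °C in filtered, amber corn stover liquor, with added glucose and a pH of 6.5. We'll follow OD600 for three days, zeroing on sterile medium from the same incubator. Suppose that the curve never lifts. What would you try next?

Before you detoxify anything, notice that our beam also crosses an absorber that living cells might change. Whatever light it stops absorbing, we will attribute to fewer cells. The amber compounds are our blood, and the bacteria our neural signal. If the colour fades, we could reject a usable feedstock. Unlike the neuroscientist, though, we can separate the two in a centrifuge.

We know that Clostridium thermocellum can lighten poplar hydrolysate enough to read negative against a sterile blank, so flat can mean modest growth plus fading. For our organism that's a suspicion, so test it. Rerun the culture, reading each mixed sample and its own supernatant against water. Supernatant paler than the sterile medium would reveal fading. Whole sample minus supernatant should track the cells, and if that stays flat too, count them before you say "no growth".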